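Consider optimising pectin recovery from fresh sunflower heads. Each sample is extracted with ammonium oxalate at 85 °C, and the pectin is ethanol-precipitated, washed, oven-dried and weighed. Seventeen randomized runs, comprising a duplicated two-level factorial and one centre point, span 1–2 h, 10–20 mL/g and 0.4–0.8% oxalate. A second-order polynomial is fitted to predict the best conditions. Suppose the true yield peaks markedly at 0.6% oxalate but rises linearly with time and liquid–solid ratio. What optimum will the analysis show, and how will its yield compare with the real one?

Pectin passes from tissue to extract, precipitate and dried solid. Some stays in the residue or liquor, while oxalate can precipitate with it in ethanol and add weight. Thorough washing should keep that addition modest, and an ash or oxalate check can verify it, with an oxalate assay being better because ammonium salts leave no ash.

The larger loss occurs when the weights become a model. Seventeen runs seem enough for ten coefficients, but they cover only nine distinct conditions. In coded units, every squared term equals one at all eight corners and zero at the centre. The three squared terms are therefore indistinguishable. The high centre yield reveals curvature, but cannot show which factor causes it, and duplicating the corners does not help.

Software will either reject the full model, drop two squared terms or share the curvature arbitrarily. If it keeps the first, time squared, it will show a false peak at an intermediate time, with 20 mL/g and oxalate at one extreme. Real extractions there will fall well below that prediction because they miss the oxalate peak. Sharing the curvature instead pulls time and ratio toward the centre and understates the attainable yield. Only assigning it to oxalate gives the right answer, and these data cannot justify that choice.

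The analysis therefore has no unique optimum, and any reported one will probably yield less than the true best conditions of 2 h, 20 mL/g and about 0.6% oxalate. Adding six face-centred axial runs, with further centre points, would separate the curvatures, after which the predicted optimum should be confirmed by extraction.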